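A sparse plate of *Candida albicans* colonies seems to say that few cells in the culture were alive. For mutants unable to make the sugar trehalose, that reading can be wrong. They die in the saline used to dilute them for counting, probably from osmotic shock, so the count includes damage done by the method.

Likewise, weak expression of a plasmid in primary blood vessel cells seems to call for more DNA. Yet extra DNA helps unreliably, probably because the cells treat it as an invader and suppress the gene it carries. In both cases, a preparatory step acts on living cells, and their poor showing is mistaken for a property they had beforehand.

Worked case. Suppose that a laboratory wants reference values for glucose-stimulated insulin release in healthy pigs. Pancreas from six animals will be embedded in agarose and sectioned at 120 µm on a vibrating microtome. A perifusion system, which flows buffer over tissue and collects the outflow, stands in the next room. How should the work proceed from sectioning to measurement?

Sectioning corresponds to the dilution or the DNA delivery, and insulin release to the colonies or the expressed protein. If the cells are still reacting to the cut when tested, the reference values will probably be too low, and an impaired pig might later pass as normal. The remedies do not transfer, however. A diluent can be replaced and an immune pathway inhibited, but every slice has to be cut.

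The practical guide comes from human pancreatic slices, where cutting temporarily weakens the insulin response to glucose. A few hours in buffer appear insufficient, so the baseline is taken after about 24 hours in well-oxygenated culture. Start there with pig tissue. Put no more than three slices in 1 mL of medium with protease inhibitors, in a 35 mm gas-permeable dish at 30 °C, and change the medium every 8–12 hours. Because pigs may differ, also run adjacent slices on the day of sectioning, and adopt the rest if it gives stronger responses within each animal.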